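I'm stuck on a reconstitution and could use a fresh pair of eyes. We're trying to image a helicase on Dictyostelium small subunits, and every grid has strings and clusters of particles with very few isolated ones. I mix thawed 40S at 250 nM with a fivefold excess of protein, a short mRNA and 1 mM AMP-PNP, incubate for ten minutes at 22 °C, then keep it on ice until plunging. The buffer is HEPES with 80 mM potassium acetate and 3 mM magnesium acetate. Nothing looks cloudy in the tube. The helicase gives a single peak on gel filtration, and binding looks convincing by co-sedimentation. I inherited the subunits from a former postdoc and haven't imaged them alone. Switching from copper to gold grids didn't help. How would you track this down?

My best bet is the inherited 40S, since small subunits readily self-associate without visible cloudiness. Check by negative stain at about 50 nM, comparing subunits alone, with mRNA, with helicase, and with both.

1. If subunits alone cluster, warm briefly to 25 °C, spin for ten minutes at 20,000 g, and try 120 to 150 mM potassium acetate. Failing that, check the rRNA and isolate monomers on a 10 to 30% sucrose gradient, or prepare fresh subunits, keeping about 12% sucrose while concentrating.
2. If helicase triggers it, excess protein is probably bridging particles. Drop to 1.5-fold and add AMP-PNP last.
3. If mRNA is required, shorten it to limit bridging.

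If everything looks dispersed, try continuous carbon cryo grids at 80 nM, plunging straight after incubation. Free subunits can also clump without sucrose. That may not apply to your 40S, so compare grids with and without about 1.2%. Recheck binding on a gradient, because aggregates also pellet.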